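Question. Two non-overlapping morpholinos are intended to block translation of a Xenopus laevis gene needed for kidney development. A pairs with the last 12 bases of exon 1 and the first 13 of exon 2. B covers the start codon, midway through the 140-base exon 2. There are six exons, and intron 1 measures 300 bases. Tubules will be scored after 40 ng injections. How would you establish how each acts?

Model answer. Both reagents are aimed at the end product of a pathway, but can pair, partly or fully, with an intermediate. Disturbing the intermediate can deplete the same final output, so measuring that output cannot locate the block.

Here the intermediate is pre-mRNA and the output is protein. A western blot or intronless reporter could lead us to credit translation with a loss caused by faulty splicing.

A junction-spanning morpholino such as A can cause intron retention through only about 12 consecutive bases, although the evidence is limited. One within an internal exon, such as B, can cause skipping despite covering the start codon. Obstruction of the splicing machinery is the probable reason.

I would therefore run RT-PCR at 40 ng, using primers in exons 1 and 2 and in exons 1 and 3. Retention should add 300 bases, and skipping should remove 140 from the latter product. Since genomic DNA and ordinary pre-mRNA mimic retention, a longer band must withstand DNase, require reverse transcriptase and be enriched over control-injected siblings. I would sequence abnormal products and measure correctly spliced RNA against a reference transcript, attributing protein loss to translation alone only if that RNA is undiminished and no abnormal product appears.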